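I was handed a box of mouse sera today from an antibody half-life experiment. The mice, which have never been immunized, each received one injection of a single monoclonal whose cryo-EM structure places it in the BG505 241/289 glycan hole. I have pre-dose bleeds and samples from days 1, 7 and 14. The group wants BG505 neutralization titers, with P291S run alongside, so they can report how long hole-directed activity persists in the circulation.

My first question is whether a drop against P291S could mean anything else here. It is ambiguous when the antibodies are of unknown specificity, as they are after trimer immunization, because the mutation blocks C3/V4 antibodies as well as hole antibodies. For those samples I would need separate 241, 289 and 465 knock-ins and a set of C3/V4 mutants.

These mice have never seen Env, however. Their only Env antibody is the one that was injected, and its footprint is already solved. There is no C3/V4 response to misassign, so the requested comparison is enough.

I will heat-inactivate all the sera in the same way and prepare duplicate serial dilutions. Each sample will go against the parent and P291S in the same run, with virus-only and cell-only wells to define the signal range.

The pre-dose bleeds will show how much nonspecific inhibition mouse serum contributes. I will run the injected antibody stock to show the expected behavior on both viruses, and a broadly neutralizing antibody to check that the P291S stock has no general change in sensitivity.

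Next I will fit the curves and calculate 100 × P291S ID50 / parent ID50. I will count a value below 50% as a loss, lowering the cutoff if my duplicates differ nearly twofold. Where the mutant titer falls below the first dilution, I will report the percentage as an upper limit. Late samples with parent titers near background may not give a useful ratio.

If the sera behave like the injected stock, I will report their activity as hole-directed and plot parent ID50 against time. Further mapping would use up serum without changing that conclusion.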